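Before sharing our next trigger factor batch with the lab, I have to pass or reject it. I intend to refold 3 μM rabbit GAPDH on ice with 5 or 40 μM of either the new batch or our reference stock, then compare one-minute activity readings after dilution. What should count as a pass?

A one-minute result could condemn a good batch. Working trigger factor holds nearly folded GAPDH monomers and postpones tetramer formation, and the wait grows with dose.

Keep recording until the rate is steady. Express the steepest linear stretch as a fraction of the rate from the same amount of native enzyme. That fraction can still dip at 40 μM, so assay a lagging 5 μM sample with and without chaperone added to match the higher carryover. Equalize carryover if the final rate suffers. Pass the batch if its recoveries then match the reference within replicate variation.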